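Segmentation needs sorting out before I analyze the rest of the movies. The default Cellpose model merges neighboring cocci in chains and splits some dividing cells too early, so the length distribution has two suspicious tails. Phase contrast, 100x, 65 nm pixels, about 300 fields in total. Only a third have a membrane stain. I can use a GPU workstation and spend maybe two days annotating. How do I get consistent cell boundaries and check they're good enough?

I'd fine-tune Cellpose on phase contrast alone, using the membrane stain to guide annotation, so every field is measured the same way.

1. Define when one cell becomes two. Choose a constriction criterion visible in phase, since septa can close before phase shows it.
2. Check the size setting first. A 1 µm coccus spans about 15 pixels, so versions expecting 30 need rescaling.
3. Correct every cell in 30 to 40 crops, roughly 1,500 cells, covering chains, division stages and imaging days. Include unstained fields, and reserve a quarter for testing, from separate movies.
4. Train from cyto3 or a bacterial phase model with default training settings, correct its worst failures and retrain two or three times.
5. Count merges and splits on the test set. I'd aim for under 2 to 3% each, F1 above 0.9 at an overlap (IoU) of 0.7, and length bias below one pixel, with similar errors across conditions.
6. Inspect 50 cells from each tail rather than filtering by size, which could remove real phenotypes. Use tracking to flag cells that divide and then rejoin.

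Annotate a few crops twice, because your own repeatability sets a realistic target. If elongated cells remain troublesome, try Omnipose with the same labels. If phase cannot resolve divisions, measure lengths in the stained third only, then save and freeze that pipeline.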